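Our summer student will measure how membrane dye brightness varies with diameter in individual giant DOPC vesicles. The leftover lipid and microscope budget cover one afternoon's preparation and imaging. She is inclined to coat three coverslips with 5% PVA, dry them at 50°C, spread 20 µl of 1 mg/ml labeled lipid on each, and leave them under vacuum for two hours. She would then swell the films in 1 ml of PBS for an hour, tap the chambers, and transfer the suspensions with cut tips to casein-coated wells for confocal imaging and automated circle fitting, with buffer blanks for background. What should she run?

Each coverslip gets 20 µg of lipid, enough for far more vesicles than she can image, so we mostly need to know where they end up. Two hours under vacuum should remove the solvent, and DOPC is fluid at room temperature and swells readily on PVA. The next step is getting them off the gel, and we should ask what form they leave in, since shared or overlapping rims would corrupt a brightness measurement. General principles can't tell us. Limited experimental evidence suggests that the answer depends on salt. In dilute buffer, vesicles grow as separate spheres that a tap frees. In PBS they tend to form packed hemispheres, which tapping releases in bunches. She could have abundant membrane and very little to measure.

Nothing in her question requires physiological salt. She should therefore prepare the films as planned, swell them for an hour in 1 ml of 10 mM Tris, tap gently, and transfer with cut tips, using that same buffer in the casein-coated wells and blanks. Before harvesting, a quick look at the film and a few micrometres above it will show whether she has separate spheres or crowded domes. After transfer, she should fit only isolated vesicles in sharp equatorial focus, keeping the imaging settings fixed.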